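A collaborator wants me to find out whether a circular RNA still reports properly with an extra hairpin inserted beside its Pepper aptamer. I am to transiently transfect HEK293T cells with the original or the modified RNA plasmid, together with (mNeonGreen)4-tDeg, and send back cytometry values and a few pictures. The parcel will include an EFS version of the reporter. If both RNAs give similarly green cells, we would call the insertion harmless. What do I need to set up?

The green in each cell comes from two pools of protein, the reporter that Pepper has stabilized and the unbound reporter that has escaped the proteasome. Only the first tells me about the RNA. With EFS in transiently transfected HEK293T cells, the second pool is large: cells are bright without Pepper, and activation is only about twofold. Even a completely dead insertion construct would give green cells, and a partial defect would be easy to miss.

EFS makes considerably more reporter mRNA than UbC, and perhaps degradation cannot keep pace. I don't need to settle that, since UbC gives a nearly dark background and roughly tenfold activation. The miniCMV version is nearly dark too, but its lower contrast suits this comparison less well.

So my first job is cloning. I'll take the miniCMV reporter, Addgene #129402, and swap in UbC with MluI and HindIII.

I'll seed cells 24 h before transfection, using 24-well plates for the cytometer and 1 × 10^5 cells per 14 mm coverslip for the pictures. I need three conditions in triplicate, namely reporter alone, reporter with the original RNA and reporter with the modified RNA. The reporter-alone wells show me what total failure looks like. Each transfection gets 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM. After 5 h I'll change the medium, then leave the cells for another 24 h.

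For the numbers, I'll trypsinize, wash, resuspend in cold PBS and read the FITC channel (525/40). I'll divide each RNA's mean fluorescence by the reporter-alone mean. The coverslips will all be photographed at one exposure so that the background is visible for comparison.

I'll tell my collaborator today that I am building the UbC reporter, and that I will judge the hairpin by how its activation ratio compares with the original's.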